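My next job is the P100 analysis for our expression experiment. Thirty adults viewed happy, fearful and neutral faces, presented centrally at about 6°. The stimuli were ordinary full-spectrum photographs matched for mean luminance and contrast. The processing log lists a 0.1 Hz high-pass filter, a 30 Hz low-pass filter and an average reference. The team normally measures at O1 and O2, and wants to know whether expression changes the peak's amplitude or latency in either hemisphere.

Seeing "high-pass" beside "faces" reminds me of a specific problem. Small, central face images stripped of their low spatial frequencies can evoke a negative deflection at O1, Oz and O2 when the P100 is due, and averaging over conditions can mask it. The remedy is to measure everything at PO7 and PO8, confirm polarity condition by condition, and allow for a peak of any relative size or timing. The literature is divided, so anyone using those images should examine their own traces.

Our filters are specified in hertz, however, and were applied to the EEG. The photographs themselves are full-spectrum, and no expression condition isolates fine detail. I can follow the team's normal procedure.

1. I will average the accepted, baseline-corrected trials for each person and expression, checking that trial counts are reasonably balanced.
2. I will display the three grand averages at O1 and O2 to locate the positive peak, as I would for any ERP measurement.
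3. I will fix a single interval for all expressions. I expect 60 to 140 ms to serve, provided that it leaves space around each peak.
4. Within that interval, I will find the highest local maximum in every individual average at each of the two electrodes, and store its amplitude and latency.
5. I will look over the selections, noting any missing peaks and making sure the rest occur ahead of the N170, which appears as a trough at P7 and P8 between 130 and 200 ms. Should selections pile up at a limit, I will broaden the interval and rerun all expressions.
6. I will fit an expression by hemisphere repeated-measures ANOVA for amplitude and another for latency.

The methods section will give O1 and O2 as the planned sites and list the two filters under EEG preprocessing.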